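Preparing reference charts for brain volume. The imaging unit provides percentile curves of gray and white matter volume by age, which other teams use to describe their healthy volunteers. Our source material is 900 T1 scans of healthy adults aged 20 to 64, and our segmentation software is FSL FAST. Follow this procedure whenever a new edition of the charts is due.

Each charted volume arises from FAST estimating tissue fractions in every voxel, guided by intensity and any priors supplied. MNI priors can shift those fractions from gray toward white through initialization alone, moving the percentiles too.

1. Retire priors averaged from MNI-seeded output, because a common bias persists in the average.
2. Segment bias-corrected, extracted brains without priors in native space. Review them, since repeated mistakes would enter the new priors.
3. Build a template per five-year band to match anatomy to age. Normalize gray matter intensity, align rigidly to MNI, then alternate averaging and increasingly fine nonlinear registration until changes level off.
4. Warp the partial volume maps to their template and average each tissue to form priors.
5. Resegment everyone with their band's registered priors (`-A`, `-a`), adding `-P` so that they shape the final labels as well.
6. Compare held-out scans with manual labels for overlap and signed volume error, because evidence is thin at older ages and white matter may not improve over prior-free results.
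7. Sum each tissue's fractions, multiply by voxel volume and fit the curves. Chart users need this same pipeline for comparable values.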